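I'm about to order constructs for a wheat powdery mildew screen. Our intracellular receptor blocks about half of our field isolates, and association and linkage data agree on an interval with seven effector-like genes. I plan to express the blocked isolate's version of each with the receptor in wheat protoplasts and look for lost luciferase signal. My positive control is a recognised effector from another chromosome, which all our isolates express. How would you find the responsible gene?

Order the colonising alleles too, and test every allele with receptor plus your positive control in the first run. Colonisers express that effector yet escape, so your interval may encode a suppressor. Both maps would overlook an invariant effector, and your pairs would give a suppressor no death to prevent.

Check that the effector is intact in colonisers. Keep all candidates with any protein or expression difference, and drop their signal peptides. Set the receptor dose so that it kills only with effector.

On one plate, measure receptor alone (B), receptor plus effector (D), receptor plus each allele, and all three together (S). Add receptor-free counterparts for toxicity and reporter effects. Fix the effector dose and balance with neutral DNA.

Calculate (S − D)/(B − D) within each preparation. Even partial rescue, confined to the colonising allele with baselines unchanged, supports suppression. Receptor-dependent killing by only the blocked allele means recognition. Because this relies on overexpression, confirm that the tested alleles predict phenotypes across your isolates.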